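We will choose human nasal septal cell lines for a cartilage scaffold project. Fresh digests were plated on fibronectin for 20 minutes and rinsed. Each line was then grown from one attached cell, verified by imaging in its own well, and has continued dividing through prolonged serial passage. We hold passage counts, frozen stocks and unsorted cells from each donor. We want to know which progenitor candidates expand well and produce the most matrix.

The analysis depends on whether the cultures are bulk fractions or clones. About half of a fresh septal digest can bind fibronectin, greatly exceeding predictions from articular cartilage or progenitor markers. When expanded together, those cells resemble unattached and unsorted cells in growth and standard stem cell markers, without a demonstrated matrix advantage over unsorted cells. A bulk preparation would require comparison of all three populations, including the unsettled questions of collagen expression and whether unattached cells are multipotent.

Each of our lines descends from a single cell and has shown sustained proliferation. Its candidacy does not depend on attachment, so we will use a conventional clone comparison.

1. We will calculate doublings at each passage as log₂(cells harvested/cells seeded), and plot cumulative doublings against time.
2. We will test lines at similar cumulative doublings, with unsorted cells from the same donor as a reference. Differences in expansion history will be recorded.
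3. We will culture equal cell numbers in replicate alginate constructs for 21 days, using one batch of chondrogenic medium.
4. The primary outcome will be glycosaminoglycan per unit DNA, using an assay adjusted for alginate interference. Matrix staining and collagens I and II will be supporting outcomes.
5. We will assess bone, fat and cartilage differentiation against uninduced controls before describing any line as multipotent.
6. We will average replicate constructs within each clone and compare clones within donors. Any pooled analysis will account for clones sharing a donor.
7. We will rank the lines that expand sufficiently for the scaffolds by matrix output, and confirm the leaders from a separate thaw.

Evidence on fibronectin-selected cells is limited and varies among laboratories, so we will check that any advantage recurs across our donors. Conclusions will apply to the clones tested.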